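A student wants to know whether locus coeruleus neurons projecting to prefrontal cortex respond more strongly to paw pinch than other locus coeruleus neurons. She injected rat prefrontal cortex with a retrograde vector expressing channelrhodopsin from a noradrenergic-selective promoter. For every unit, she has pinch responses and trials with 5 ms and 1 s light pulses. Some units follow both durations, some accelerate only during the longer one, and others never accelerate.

**Which units belong in her projection group?** She should include all with matching evoked and spontaneous waveforms whose firing during 1 s pulses consistently exceeds the preceding second (paired permutation test, p < 0.01).

**Why not require short-pulse locking?** Weak photocurrents reach threshold slowly, so roughly a third to a half of light-excited cells would enter her comparison group, blurring any pinch difference.

**Could slow responses be indirect?** That seems unlikely, because these neurons appear to inhibit their neighbours. However, labs report mixed results, so she should verify selective expression and collision-test some slow responders.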